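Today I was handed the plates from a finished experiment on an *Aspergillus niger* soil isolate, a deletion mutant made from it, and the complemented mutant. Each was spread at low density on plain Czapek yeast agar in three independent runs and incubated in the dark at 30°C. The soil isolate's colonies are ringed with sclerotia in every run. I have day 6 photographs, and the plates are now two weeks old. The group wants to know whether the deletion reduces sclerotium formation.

My first question is whether these plates could show a reduction. With the common laboratory strain they could not, since it makes essentially no sclerotia on ordinary media and a defective mutant looks just like it. That case calls for separate plates of malt extract agar with 1% Triton X-100. Here, the parent forms sclerotia on plain agar in every run. There is already a baseline to fall from, so I can score what I have.

1. I will confirm that the three strains shared a medium batch within each run, and have the plates and photographs coded so that I count without knowing the strain.
2. I will count sclerotia on well-separated colonies in the day 6 photographs, paying attention to the margins. For each plate, I will divide the total by the number of colonies scored, including those with none.
3. I will record colony density and the fraction of colonies bearing sclerotia, so that uneven crowding or a few prolific colonies do not mislead me.
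4. I will note colony diameters. If the mutant grows poorly, a lower count might simply follow from that.
5. I will examine the two-week plates under the stereomicroscope. A mutant that has caught up is delayed, which is a different finding from a lasting reduction.
6. I will compare the mutant with its parent within each run, then summarise the three differences and their spread. The runs are my independent replicates.
7. I will check whether complementation restores the parental count, which would tie any change to the deleted gene.

If the mutant grows adequately, makes consistently fewer sclerotia and is rescued by complementation, I will report that the deletion reduces sclerotium formation in this isolate on Czapek yeast agar. Detergent plates would add a treatment that this question does not need.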